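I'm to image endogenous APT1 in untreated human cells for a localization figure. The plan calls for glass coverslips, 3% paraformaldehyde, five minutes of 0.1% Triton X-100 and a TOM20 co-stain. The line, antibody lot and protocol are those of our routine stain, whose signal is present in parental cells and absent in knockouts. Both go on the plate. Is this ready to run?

I'm relying on an antibody reaching its site inside a crosslinked cell. Fixation can lock a site out of reach, so a protein that is present looks missing. That is probably why Triton staining can miss endogenous APT1, while retrieval (5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then 95°C for five) can reveal it. Labs differ on this, so I need to check what holds for our cells.

For masking to defeat me, it would have to leave no specific signal. But ours vanishes in knockouts, under these very conditions, so the antibody is reaching endogenous APT1.

I expect mainly mitochondria, since the familiar Golgi and plasma membrane pattern appears to come from fluorescent tagging. Retrieval is unnecessary here, and I'll run the Triton protocol as written.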